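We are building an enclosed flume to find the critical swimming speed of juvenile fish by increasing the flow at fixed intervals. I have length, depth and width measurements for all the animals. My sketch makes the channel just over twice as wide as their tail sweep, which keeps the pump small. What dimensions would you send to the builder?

Base the dimensions on body area, because tail clearance does not prevent bias. Even fish blocking slightly less than the conventional 10% of the channel can score over a fifth too low, and the standard correction removes little of that error.

For your largest fish, calculate A = π × depth × width / 4. Make the square channel's side √(A/0.02), rounded up, and its length at least four body lengths. If the pump cannot cope, keep the side above √(A/0.05). That fallback is precautionary and the evidence covers one species, so check it against the roomier size with matched fish.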